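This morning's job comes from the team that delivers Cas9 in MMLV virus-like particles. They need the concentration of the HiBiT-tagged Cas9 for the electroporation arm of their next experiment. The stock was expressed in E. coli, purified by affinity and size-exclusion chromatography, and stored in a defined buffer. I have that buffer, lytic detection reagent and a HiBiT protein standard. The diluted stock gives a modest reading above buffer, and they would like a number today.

I will blank against the storage buffer and read the sample from a standard curve prepared in that same buffer, since matching the conditions matters most here.

Is that blank enough? It would fall short for the team's MMLV/VSV-G preparations, because those particles can give lytic signal without a tag, and neither buffer nor untransfected medium reveals it. A low cargo reading there has to be judged against untagged particles at equal input. This Cas9, however, was purified from bacteria and has never been in a particle preparation. There are no particles to contribute light, so an untagged particle control would represent nothing in my tube.

I will go ahead in the ordinary way. Replicate dilutions of the stock go on one plate with standards and blanks, all with the same final buffer composition and incubation time. I will subtract the mean blank, interpolate the readings that fall within the linear range, and multiply by their dilution factors. If the dilutions agree, I can send the concentration this afternoon.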